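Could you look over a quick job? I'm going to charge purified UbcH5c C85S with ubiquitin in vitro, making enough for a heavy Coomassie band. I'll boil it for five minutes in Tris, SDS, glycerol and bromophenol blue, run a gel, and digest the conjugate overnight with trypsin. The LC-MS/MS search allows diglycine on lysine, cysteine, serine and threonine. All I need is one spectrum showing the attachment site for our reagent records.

Go ahead as planned. Heat and long, mildly alkaline incubations do remove some ubiquitin from serine, which matters when material is scarce or when you are interpreting a missing site. You have a heavy band of charged E2 and need only an identification. Enough of such a conjugate survives five minutes of boiling, the gel and trypsin for ordinary LC-MS/MS, so partial loss costs you nothing here. Run your search for +114.0429 Da, including charges three and four, and file a spectrum whose fragments place the mass on one residue.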